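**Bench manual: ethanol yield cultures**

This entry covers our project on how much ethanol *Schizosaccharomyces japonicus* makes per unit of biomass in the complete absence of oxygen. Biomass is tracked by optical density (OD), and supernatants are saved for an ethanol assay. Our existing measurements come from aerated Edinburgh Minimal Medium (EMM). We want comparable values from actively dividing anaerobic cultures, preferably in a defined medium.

1. **Treat EMM as provisional until it passes steps 2–6.** At 37 °C it can sustain anaerobic growth close to the aerobic rate, but outcomes vary from lab to lab. The cause is unknown, so matching that temperature does not replace checking.
2. **Make EMM and yeast extract with supplements (YES), without sterols.** The organism's hopanoids take their place. YES provides the anaerobic positive control.
3. **Raise a starter in each medium overnight, in air, at 30 °C.** This avoids changing nutrients when oxygen is withdrawn.
4. **Preculture inside the chamber.** Use the same medium, purged of oxygen, and wait for the end of exponential phase. Starter cells bring sterols and unsaturated fatty acids with them, so direct inoculation can produce a rise in OD that will not last.
5. **Seed test flasks from the precultures at the project temperature.** Set up both media aerobically as well. These comparisons separate a bad batch of medium from a problem confined to anoxia.
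6. **Run a negative control.** Use *S. pombe* or *S. japonicus* lacking squalene-hopene cyclase. If either keeps multiplying in the chamber, look for oxygen before trusting any yield.
7. **Replace EMM if it fails anaerobically while aerobic EMM and anaerobic YES grow.** That pattern points to the medium. YES is one tested replacement. The defined one is yeast nitrogen base without amino acids, containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Prototrophs get everything too, because the recipe was tested that way. Neither replacement needs ergosterol or Tween 80.
8. **Record lag, rate and plateau before setting sampling times.** Samples must come from dividing cells. With μ as the exponential slope of ln(OD) versus time, doubling takes ln(2)/μ, and a target within that phase arrives at lag + ln(target OD/starting OD)/μ.
9. **Back up precise comparisons with cell counts.** Cells change dimensions without oxygen, which affects OD.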